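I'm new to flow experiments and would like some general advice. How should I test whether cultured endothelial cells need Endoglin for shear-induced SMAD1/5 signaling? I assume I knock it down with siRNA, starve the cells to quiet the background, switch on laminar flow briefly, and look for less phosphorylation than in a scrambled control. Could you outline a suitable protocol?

Your outline suits a question about acute responses in starved cells. For the broader question, work mainly in full medium (20% fetal calf serum and 50 µg/mL endothelial cell growth supplement) and take samples after both 30 minutes and 24 hours of shear.

Both choices matter. In human umbilical vein endothelial cells, the reduction you expect occurs at 30 minutes in 0.2% serum, but isn't seen in 20%. Continue for a day in full medium and knockdown drives phosphorylation clearly upward. This applies to siRNA under steady laminar flow, and remains unconfirmed for complete knockouts, pulsatile or oscillatory flow, and intact vessels.

For the early harvest, compare the two siRNA groups in low serum, full medium, and low serum supplemented with about 1 ng/mL BMP9. The third shows whether extra ligand is enough to overcome the deficit. For the late harvest, compare them in full medium with and without shear, allowing a 2.5-hour ramp if you use 30 dyn/cm².

Credit flow for a late increase only when shear enlarges it, and accept a general acute need for Endoglin only when all three media show the deficit.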